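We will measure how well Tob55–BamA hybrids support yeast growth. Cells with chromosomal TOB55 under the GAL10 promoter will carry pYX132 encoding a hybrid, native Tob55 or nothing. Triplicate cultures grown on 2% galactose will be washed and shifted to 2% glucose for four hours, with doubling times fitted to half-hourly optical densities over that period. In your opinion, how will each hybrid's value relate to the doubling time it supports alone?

The four-hour window is the weak point. Glucose represses GAL10 transcription quickly, but it does not remove the Tob55 already in the mitochondria. This is a stable membrane protein, so it is lost mainly by dilution as cells divide.

At a doubling time of roughly 1.5 to 2.5 hours, four hours allows only about two divisions, leaving around a quarter of the starting protein per cell. That starting level is probably well above normal, given the strength of the promoter. Growth also lags behind depletion, because the Tom40 and porin already assembled keep working. Residual transcription in glucose is a minor contribution compared with this inherited supply.

All the cultures should therefore grow at much the same rate, including the empty-vector control, and the fits will mostly reflect native Tob55 and adjustment to glucose. A fully functional hybrid may happen to give about the right value, but a weak or inactive one will appear to double much faster than it could alone. Sharing the carryover across strains does not cancel it, because it hides the very differences you want to measure.

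Keep the cultures in glucose for roughly 15 to 24 hours or longer, diluting to maintain exponential growth. Begin fitting only once the empty-vector strain has clearly slowed and an immunoblot confirms depletion of native Tob55. Alternatively, use plasmid shuffling in a tob55 deletion. The four-hour values cannot rank the hybrids or demonstrate rescue.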